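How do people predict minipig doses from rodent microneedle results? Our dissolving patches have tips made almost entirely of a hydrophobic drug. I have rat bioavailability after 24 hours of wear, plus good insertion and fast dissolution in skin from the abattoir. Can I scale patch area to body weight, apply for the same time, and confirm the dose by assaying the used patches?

You could end up reporting a substantial dose when the animals absorbed almost none. In live minipigs, such tips may still be attached after a day, and they leave with the backing. Fast dissolution in wet, excised skin does not rule this out. Your subtraction would also count all unrecovered drug as delivered, so it only sets a maximum.

Find the wear time before scaling the area. Put the finished patch and dressing on live minipigs for one day, two days and a longer period. An extra day can turn negligible delivery into a sizeable share of the load, though animals vary widely. Look for remaining needles, quantify drug on patches, dressings and wipes, and image penetration if possible.

Measure plasma on both sides of removal, every day that week, and weekly thereafter. Calculate absorption as (patch AUC / load) / (intravenous AUC / intravenous dose), where AUC means area under the plasma curve.

You want the shortest tolerable application after which needles are absent, residuals have flattened and plasma levels hold up. There is too little evidence to promise that two days will do.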